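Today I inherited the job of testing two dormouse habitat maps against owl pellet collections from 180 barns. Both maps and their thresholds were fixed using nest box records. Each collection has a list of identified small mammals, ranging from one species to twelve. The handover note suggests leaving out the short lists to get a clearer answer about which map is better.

Leaving out short lists also changes my landscapes. If long lists, even dormouse-free ones, come mainly from predicted habitat, I lose easy true negatives and missed presences. Specificity, TSS and AUC could drop as sensitivity and precision rise. I can't assume that for pellets, so I'll compare the shares of short and long lists predicted suitable, separately with and without dormice. Then I'll score every barn and raise the minimum one species at a time, logging counts and prevalence. What matters is whether the same map stays ahead.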